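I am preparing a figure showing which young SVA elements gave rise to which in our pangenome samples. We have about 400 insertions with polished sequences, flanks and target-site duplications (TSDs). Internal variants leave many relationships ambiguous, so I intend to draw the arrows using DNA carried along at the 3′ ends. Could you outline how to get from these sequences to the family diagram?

Offspring inherit whatever flank their parent's transcript included, sometimes only 9 bp or so of its TSD. Siblings can inherit identical stretches. A 30 bp threshold and unique-hit rule would therefore erase real arrows.

Connect short stretches to variant-compatible parents when they match immediately beyond the parental tail, TSD first. Test unrelated flanks to judge coincidence. For longer stretches, treat hits with an adjoining downstream poly(A), or inside an SVA's TSD pair, as probable fellow descendants. Root each family at the locus lacking both signs, and check that all members point to that origin.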